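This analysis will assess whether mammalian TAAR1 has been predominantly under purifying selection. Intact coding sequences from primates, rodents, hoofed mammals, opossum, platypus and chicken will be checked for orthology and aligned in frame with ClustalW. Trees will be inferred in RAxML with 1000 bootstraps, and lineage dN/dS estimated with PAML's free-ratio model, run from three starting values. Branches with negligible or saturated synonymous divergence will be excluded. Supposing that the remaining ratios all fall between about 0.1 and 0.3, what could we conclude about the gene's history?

If the inference of purifying selection proved wrong despite consistent runs and good bootstrap support, the unchecked step would be the substitution model, since different starting values test only convergence. Methods treat codon frequencies, transition bias and multiple substitutions differently, and their estimates of dN/dS can differ accordingly. However, making neutral evolution appear as 0.1 to 0.3 would require a threefold to tenfold underestimate on every retained branch. Method differences are more typically tens of percent, and the branches most vulnerable to them have been excluded. Changing methods might reorder the lineages but is very unlikely to bring their ratios near one.

Alignment error could also pass unnoticed, but TAAR1 is a compact receptor with readily aligned transmembrane regions. Misaligned codons also tend to inflate dN/dS, so they would hardly create false constraint.

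The supported conclusion is therefore that TAAR1 has been predominantly under purifying selection across the mammalian lineages retained, with amino acid changes accumulating at roughly 10 to 30% of the synonymous rate per site. Because each ratio averages over sites and time, this allows for occasional adaptation at a few residues and does not address excluded branches or lineages that lost the gene.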